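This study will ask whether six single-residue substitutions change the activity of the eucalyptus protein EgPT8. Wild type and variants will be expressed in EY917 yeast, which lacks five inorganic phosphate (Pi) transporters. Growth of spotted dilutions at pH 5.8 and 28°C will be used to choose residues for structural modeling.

Wild-type EgPT8 itself fails on Pi alone, so those plates cannot reveal loss of function. It outgrows the empty vector when 1 mM glycerol-3-phosphate (G3P) is also present, although that plate difference is assessed only by eye.

We will compare variants on Pi, Pi plus G3P, and G3P alone on days three and six, with wild type, empty vector and a known transporter on every plate. Variants will be scored only where wild type beats the vector. Because growth could reflect G3P use, we will require tracer uptake before assigning any residue a role in Pi transport.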